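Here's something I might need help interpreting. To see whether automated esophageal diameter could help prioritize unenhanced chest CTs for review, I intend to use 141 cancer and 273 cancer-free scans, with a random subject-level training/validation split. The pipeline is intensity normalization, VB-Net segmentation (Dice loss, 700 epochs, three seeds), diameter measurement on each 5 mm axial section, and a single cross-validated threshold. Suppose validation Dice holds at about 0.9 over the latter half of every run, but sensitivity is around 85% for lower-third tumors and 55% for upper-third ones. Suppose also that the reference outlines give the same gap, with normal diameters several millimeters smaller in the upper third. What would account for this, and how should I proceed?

Let's start with what a diameter cutoff is suited to: a tube of fairly uniform normal caliber, where a given width means the same thing everywhere. Our esophagus lacks that property, since its upper third is normally several millimeters narrower.

Could we still blame segmentation? An overall Dice of 0.9 can hide local errors, but these would have to explain a 30-point gap, and the reference outlines reproduce it. More training won't help. Could upper tumors simply be smaller? That may contribute, and we can check their enlargement over local normal, but the baseline difference is already large enough to matter. If, for illustration, normal is 15 mm above and 20 mm below, a 24 mm cutoff demands 9 mm of enlargement above and only 4 mm below.

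So the likeliest explanation is one threshold applied to different normal calibers, with the wider lower esophagus keeping it high. We should keep the segmentation, estimate normal diameter and spread at each level from cancer-free training scans, and score each section against its own level. We then tune the cutoff within the training folds and compare held-out sensitivity by third at the same per-scan specificity. We should expect the gap to narrow, though tumors that barely widen the esophagus will still be missed.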